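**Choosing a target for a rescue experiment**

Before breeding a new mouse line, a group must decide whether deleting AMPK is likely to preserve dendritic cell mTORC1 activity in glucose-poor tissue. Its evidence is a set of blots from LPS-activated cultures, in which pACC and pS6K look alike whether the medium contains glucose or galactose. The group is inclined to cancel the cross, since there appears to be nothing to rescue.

The decision should wait for cells that are actually short of energy. Galactose supports enough respiration to keep AMPK quiet and mTORC1 signalling, so it conceals the very response that the deletion would target.

Following 8 hours of normal activation, wash cultures into a series from 10 down to 0 mM glucose, including 2 mM, with dialysed serum and no alternative sugar. Blot roughly 20 hours afterwards. If pACC climbs and pS6K drops while cells stay alive, AMPK remains a sensible target, although its role in tissue still needs testing.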